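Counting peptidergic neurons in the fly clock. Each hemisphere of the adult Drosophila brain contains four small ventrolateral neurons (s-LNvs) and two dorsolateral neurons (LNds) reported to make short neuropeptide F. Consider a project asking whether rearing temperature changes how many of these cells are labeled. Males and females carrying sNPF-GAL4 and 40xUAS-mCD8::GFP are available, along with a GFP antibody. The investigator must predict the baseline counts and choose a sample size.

Most people would begin by expecting six green cells per hemisphere and dissecting a handful of brains. That can overestimate labeling roughly tenfold or more. With this driver, realistic expectations are about zero s-LNvs and LNds in females, and fewer than 0.5 of each per hemisphere in males.

A driver may capture only some of a gene's regulation. It can therefore be bright in the mushroom bodies and undetectable in clock neurons that contain the same peptide. A stronger reporter may barely help.

Start from counts for the same driver, reporter and sex, treating the peptide map as an optimistic case when none exist. Then pilot males and females separately. Collect around ZT20, eight hours into a twelve-hour night, when Timeless is abundant. Identify cells through Timeless and PDF staining before looking at GFP. Use the mushroom bodies to verify the cross and staining.

Next, calculate the workload. Obtaining k positive cells requires about k/(2rf) brains, where r is positives per hemisphere and f is the fraction of hemispheres that can be counted. For 18 cells, an assumed r of 0.3 and f of 0.75 imply 40 brains.

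When r approaches zero, change drivers or settle for bounding the frequency. If n brains contain no positives, the 95% upper limit on the fraction with labeling is 1 − 0.05^(1/n), about 14% for twenty. Report animals, hemispheres, identified cells and positive cells.

Any GAL80 control needs validation with a dependable driver, such as PDF-GAL4 for PDF-GAL80, because losing an already rare signal shows little. Before linking behavior to these cells, consider other neurons reached by both driver and repressor.

These expectations come from sparse evidence on one line and prove neither a sex difference nor total absence. Unlabeled cells may still contain peptide or functional effector, and other insertions and knock-ins require their own counts.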